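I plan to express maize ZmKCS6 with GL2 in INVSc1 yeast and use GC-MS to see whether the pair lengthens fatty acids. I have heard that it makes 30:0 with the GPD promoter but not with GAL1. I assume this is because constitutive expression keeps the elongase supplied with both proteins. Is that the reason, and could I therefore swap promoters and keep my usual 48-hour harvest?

The difference is real, but its cause is unsettled. With GAL1 in galactose for 48 hours, your pair roughly doubles very long chain fatty acids yet stops at yeast's own 28:0. With GPD in glucose for 72 hours, it makes 30:0. Promoter, sugar and growth time all change together, so any of them could be responsible, and your early harvest might discard the one that matters. Copying all three works regardless. Put both genes under GPD on high-copy plasmids, grow your INVSc1 in selective glucose medium at 30°C, and harvest at 72 hours.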